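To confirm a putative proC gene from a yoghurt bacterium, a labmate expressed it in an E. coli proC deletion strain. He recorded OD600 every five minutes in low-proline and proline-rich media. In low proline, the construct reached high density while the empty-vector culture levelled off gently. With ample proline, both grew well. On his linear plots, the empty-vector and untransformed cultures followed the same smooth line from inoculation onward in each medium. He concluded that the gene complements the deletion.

His conclusion is sound. An insert can mimic rescue when the empty vector harms the host, for example by promoting prophage lysis, and cloning relieves that harm. The empty-vector culture would then stall or dip relative to cells without a plasmid. Here those two cultures coincide throughout closely spaced readings in both media, so there is no vector-induced growth defect for an insert to relieve. The empty vector is a fair baseline, and the advantage appears only when proline is scarce. He should report complementation from the comparison he has.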